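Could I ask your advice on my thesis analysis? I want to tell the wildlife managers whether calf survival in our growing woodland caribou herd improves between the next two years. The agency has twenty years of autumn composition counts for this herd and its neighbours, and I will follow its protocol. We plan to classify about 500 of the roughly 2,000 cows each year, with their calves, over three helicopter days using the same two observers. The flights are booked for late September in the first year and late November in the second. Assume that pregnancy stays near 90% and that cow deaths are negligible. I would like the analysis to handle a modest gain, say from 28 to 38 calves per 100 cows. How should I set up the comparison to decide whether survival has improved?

My first thought is to compare two proportions. With 500 cows each year, the standard error of the difference is √(0.28 × 0.72/500 + 0.38 × 0.62/500) ≈ 0.030, so your gain of 0.10 looks detectable. Cows travel in groups, though. If that doubles the variance, the error becomes 0.030 × √2 ≈ 0.042, which is workable but could miss a real gain.

Would that difference measure survival? Steady pregnancy and negligible cow deaths remove two rival explanations, and keeping the same observers limits differences in classification. Herd growth could dilute the ratio with young females, but that is covered if the 90% applies to all the cows you count.

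The dates are harder to dismiss. Your second cohort will have had two more months in which to die. Most calf deaths occur early, and both flights may qualify as autumn counts, but nothing here shows that this herd's autumn losses are negligible. If, for illustration, 15% died between those dates, 38 calves would become 38 × 0.85 ≈ 32, hiding over half your gain. Snow and regrouping after the rut could also shift detection either way, so I cannot even call the comparison safely conservative.

Could the twenty years of counts supply a correction? Only if they separate season from year and herd, ideally through repeat counts within an autumn, and I would still be assuming that your second autumn was typical.

I would therefore rebook the second survey for late September. Then estimate the difference in calves per 100 cows, with a 95% interval from bootstrapping whole groups within each year, and report improvement if it lies above zero. I am confident that matching dates is worthwhile, and moderately confident that you would detect a ten-point gain. If November cannot move, shift the first survey to late November instead.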